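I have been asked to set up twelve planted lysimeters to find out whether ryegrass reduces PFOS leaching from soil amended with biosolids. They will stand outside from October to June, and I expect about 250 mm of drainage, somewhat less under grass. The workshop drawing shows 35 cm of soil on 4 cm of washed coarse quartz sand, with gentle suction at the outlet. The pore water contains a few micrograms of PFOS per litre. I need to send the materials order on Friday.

Four centimetres looks harmless, but suction will drain that sand, and PFOS collects at air-water interfaces. I should work out how much water it takes to get PFOS through.

First I need the operating water content θ, from the sand's retention curve, our flow rate and the outlet suction. Until I have the curve, I will assume 0.07, or about a fifth of saturation.

Next comes interfacial area per volume, A = (ρg/γ)∫h dθ, with suction head h integrated from the operating water content to saturation. Here ρ is water density, g is gravity and γ is surface tension. About 43 cm⁻¹ is a reasonable placeholder for coarse sand this dry.

Breakthrough through thickness L takes a drainage depth D = L(θ + KA). At our concentrations I can start with an interfacial partition coefficient K of 0.15 cm. That gives 4 × (0.07 + 0.15 × 43), or about 26 cm.

That is 260 mm, my whole season! Grass and bare soil could look alike simply because the sand kept most of what both released. These inputs are thinly supported and could be off severalfold, but trying K from 0.03 to 0.6 cm gives roughly 55 to 1,000 mm. I want D below a tenth of drainage, or 25 mm, and even the best case fails.

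I will order fine stainless mesh and perforated plates and put the soil directly on them. If a bed proves essential, I will use minimal coarse gravel. Keeping the sand would mean modelling its retention and running longer.

The mesh arrangement is unproven, so I will compare PFOS and bromide breakthrough in a spare assembly at realistic unsaturated flow. A bucket flush could pass misleadingly. I will also avoid saturated packing and will not take an early blip for the main breakthrough.

At harvest, I will extract any underlayer with its pore water and count it alongside soil, grass and leachate.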